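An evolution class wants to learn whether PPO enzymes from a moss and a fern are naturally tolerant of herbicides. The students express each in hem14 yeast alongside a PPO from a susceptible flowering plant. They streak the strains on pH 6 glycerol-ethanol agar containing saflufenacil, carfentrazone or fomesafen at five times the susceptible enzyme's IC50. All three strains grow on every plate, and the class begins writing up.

The susceptible control grew too.

1. Does growth demonstrate tolerance here? It does not, because inhibiting yeast can take hundreds of times the IC50, at a pH suited to each compound.
2. What should the class change? They should titrate the control twofold at pH 3 and pH 6 until growth nearly disappears, then compare strains. Rough starting guesses are 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6.
3. What if fomesafen never stops the control? Those plates cannot reveal tolerance, so the class should test the enzymes directly.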